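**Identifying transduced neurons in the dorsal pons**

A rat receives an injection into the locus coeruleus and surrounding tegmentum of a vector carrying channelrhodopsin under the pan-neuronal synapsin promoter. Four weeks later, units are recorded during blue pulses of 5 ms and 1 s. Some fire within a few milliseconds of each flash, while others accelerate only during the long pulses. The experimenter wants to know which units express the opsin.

Apply conventional timing criteria. Accept units with reliable, short-latency, low-jitter spikes after brief pulses and waveforms matching their spontaneous spikes.

Responses to long pulses alone can justify a tag when opsin is confined to noradrenergic cells, which appear to inhibit their neighbours. Even there, results differ between laboratories and need checking locally. The synapsin promoter, however, also drives expression in nearby glutamatergic neurons, so a gradual acceleration could be synaptic. Leave the slow responders out of the tagged group, and report latency, jitter and spike probability for the accepted units.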